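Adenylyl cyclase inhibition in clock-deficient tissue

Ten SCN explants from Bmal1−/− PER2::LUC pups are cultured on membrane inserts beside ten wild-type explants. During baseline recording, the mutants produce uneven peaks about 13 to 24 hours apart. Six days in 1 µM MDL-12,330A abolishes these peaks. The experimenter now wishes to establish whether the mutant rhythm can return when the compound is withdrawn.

The protocol should include two separate washouts. Mutant explants generally stay arrhythmic after the first, although wild-type explants recover immediately, so stopping there underestimates recovery. Transfer the inserts to fresh, drug-free medium with luciferin and record for three to seven days. Then transfer them again and record for at least a week, handling controls alike. Count repeated, detrended peaks resembling the uneven baseline as recovery. Since this requirement rests on limited observations, report the recovered fraction at both stages, and only afterward judge whether suppression persists.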